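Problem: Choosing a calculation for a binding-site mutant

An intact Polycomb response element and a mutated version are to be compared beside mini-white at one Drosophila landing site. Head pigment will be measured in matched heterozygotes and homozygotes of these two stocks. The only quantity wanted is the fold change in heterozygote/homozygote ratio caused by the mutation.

Solution: Compare the two ratios directly. An empty reporter matters when you want to score each element's pairing-sensitive silencing, because at some sites mini-white alone gives homozygotes far more than double the pigment. Each ratio is then divided by the empty reporter's.

Here you want only the change between two elements at one site. Both would be divided by the same control ratio, so it cancels. Subtract background, divide the mutant's heterozygote/homozygote ratio by the intact element's, and report that fold change with the four pigment values. Proceed with your two stocks.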